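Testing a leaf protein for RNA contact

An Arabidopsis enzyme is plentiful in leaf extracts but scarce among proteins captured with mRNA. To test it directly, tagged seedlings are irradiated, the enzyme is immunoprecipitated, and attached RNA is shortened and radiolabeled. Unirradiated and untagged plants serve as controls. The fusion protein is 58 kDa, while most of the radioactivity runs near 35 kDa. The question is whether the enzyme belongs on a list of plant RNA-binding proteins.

A protein's radioactive signal can come mostly from a scarce form that runs far from its main band. Before assigning the 35 kDa label to a contaminant, probe the same membrane for the tag, using long exposures. For each matching species, divide background-subtracted radioactivity by its own unsaturated tag signal.

Report a subpopulation only if the label requires UV and the tag, and cleavage after lysis is excluded. Such fragments also appear without UV, so test whether lysate incubation strengthens the band or protease inhibitors weaken it. The unlabeled full-length enzyme may still bind RNA that labels poorly.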